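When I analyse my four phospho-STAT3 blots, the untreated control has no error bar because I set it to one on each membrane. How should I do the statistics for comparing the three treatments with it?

Go back to the values from before you set the control to one, take logs, and analyse them with blot as a matching factor. Your control does vary, but dividing it by itself hides that, and an ordinary ANOVA containing a column of ones violates the equal-variance assumption. I'm assuming the four blots are independent experiments. If any are reruns of the same lysates, average those and count them once.

For each lane, divide phospho-STAT3 by total STAT3, using background-subtracted, unsaturated bands, and take log2. Run a repeated-measures one-way ANOVA followed by Dunnett's test against untreated. Matching absorbs differences in exposure between membranes, logs make increases and decreases symmetrical, and Dunnett's corrects for your three comparisons. In Prism, use a Column table with one row per blot and one column per condition, and specify that each row is matched. In R, fit treatment and blot as factors.

If you only have the normalised values, test each treatment's log2 fold changes against zero with a one-sample t-test, then apply a Holm correction to the three P values. This is equivalent to paired t-tests on the original logged ratios. It's also the better choice if one treatment is much more variable than the others, though it usually has less power. Avoid the Wilcoxon signed-rank test, which cannot give a two-sided P below 0.125 with four pairs.

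You can still plot fold change. Show all four points per treatment on a log axis, with the geometric mean and 95% confidence interval, and draw the control as a line at one. It needs no error bar, provided the legend explains the normalisation and test.

Untreated phospho-STAT3 is often barely above background, which makes fold changes large and erratic. If yours is, plot each lane relative to the summed signal on its blot instead, and avoid quoting a precise fold induction.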